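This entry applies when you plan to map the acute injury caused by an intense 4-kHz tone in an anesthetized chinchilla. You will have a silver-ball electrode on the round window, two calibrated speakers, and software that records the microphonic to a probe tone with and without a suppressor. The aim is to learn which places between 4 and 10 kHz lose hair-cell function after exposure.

1. Choose suppressor frequencies from 4 to 10 kHz, because the measurement reflects function near the suppressor's place.

2. Divide each by 2.1 to set its probe. Closely spaced tones leave less signal, about 10 dB less with a 4-kHz probe, possibly because currents at the probe's peak cancel.

3. Present the probe at 30 dB SPL and the suppressor at 55 dB SPL. Use separate speakers to limit distortion.

4. Calculate the residual as the vector difference between probe-frequency responses without and with the suppressor. This isolates what the suppressor changed.

5. Run each condition twice and take half the difference as noise. Require baseline residuals more than 6 dB above it, so that a loss can be seen. If they fall short, improve the electrode or averaging first, since a louder suppressor may blur localization.

6. Sweep at the same fixed ratio before and after exposure, so that each comparison concerns one place.

7. Plot residual changes against suppressor frequency, because a probe axis puts damage about an octave too low. Report the injury at the suppressor frequencies where the residual fell.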